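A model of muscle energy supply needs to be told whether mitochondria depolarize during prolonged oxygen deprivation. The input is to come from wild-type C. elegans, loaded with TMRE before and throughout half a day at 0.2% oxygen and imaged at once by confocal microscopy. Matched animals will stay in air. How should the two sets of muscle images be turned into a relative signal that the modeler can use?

Start from what emits light. After this exposure, TMRE stains ordinary mitochondria and also puncta, nearly all of which coincide in muscle with mitochondrial protein aggregates. Write the background-subtracted signal for equal muscle areas as T = M + P, where M comes from ordinary mitochondria and P from puncta.

Puncta are few in air, so the usual ratio is approximately

T(hypoxia)/T(air) = M(hypoxia)/M(air) + P(hypoxia)/M(air).

If P is dye bound regardless of potential, the last term could mask depolarization. If P comes from polarized structures, dropping it could create apparent depolarization. Which applies is unknown, so neither ratio is correct by default.

The procedure follows. Count puncta blind in both groups, and report the counts separately. If they are rare in both, use T. Otherwise, calculate the ratio with and without P under identical detection settings, and run the model on each. If its conclusion holds, report both runs.

If it changes, give hypoxic worms FCCP and confirm that M collapses. Should P persist, try M alone as the input. Should P vanish, it may be real signal, so supply both ratios and leave the prediction unresolved.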